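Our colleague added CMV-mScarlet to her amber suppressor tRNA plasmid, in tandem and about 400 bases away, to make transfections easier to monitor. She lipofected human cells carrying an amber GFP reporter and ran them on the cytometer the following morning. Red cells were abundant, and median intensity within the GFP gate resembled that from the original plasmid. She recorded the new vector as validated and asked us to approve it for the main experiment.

Approval should wait for one missing number, the percentage of all live cells inside the GFP gate. An active Pol II marker can interfere with a Pol III gene on its own plasmid so that severalfold fewer cells show readthrough. Those that do can still glow normally, and the marker can look healthy. Neither of her checks would reveal that loss.

She should extract this percentage for both vectors from her existing files and plan to supply mScarlet on a separate plasmid. Recloning it in convergent orientation is unlikely to rescue anything.

Because the effect has not been established across cell types, she should then compare the original, the new vector and the co-transfection at 12 and 20 hours. Copy numbers must match, with promoterless DNA making up the mass. A marker-only sample will define background, and a promoter-dead version of the new vector will test whether size matters.

The resulting percentage determines her harvest. If it were 1%, with 50% recovery, obtaining 10,000 positive events would take 10,000/(0.01 × 0.5), or two million cells.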